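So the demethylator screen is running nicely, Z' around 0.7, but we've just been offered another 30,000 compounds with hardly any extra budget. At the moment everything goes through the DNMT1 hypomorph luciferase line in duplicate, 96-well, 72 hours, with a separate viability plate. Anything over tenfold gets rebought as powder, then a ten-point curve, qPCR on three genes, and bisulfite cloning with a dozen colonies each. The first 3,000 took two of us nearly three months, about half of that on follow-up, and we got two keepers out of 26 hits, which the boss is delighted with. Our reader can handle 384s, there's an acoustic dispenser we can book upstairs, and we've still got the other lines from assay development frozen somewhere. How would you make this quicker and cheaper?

I'd screen once per compound in 384-well plates and triage hard before buying any powder. At your current hit rate you'll get about 260 hits, so follow-up needs shrinking as much as the screen does.

A Z' of 0.7 supports single wells, making this about 94 plates with 320 compounds each. Acoustically dispense 40 nL of 10 mM stock and add 40 µL of cells for 10 µM, or match your current dose. Try 500 to 1,500 cells per well and keep the 72 hours. Replace the viability plate with CellTiter-Fluor in the same well before luciferase, or just measure viability on hits, which is cheaper.

Pilot a few plates containing your 26 old hits. Go ahead if Z' stays above 0.5, both keepers reappear and the edges behave. Resting freshly seeded plates at room temperature for 30 minutes helps with edge effects. At 20 plates a week, the primary takes five weeks.

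Meanwhile, look at why the other 24 failed, and put the cheapest test that would have caught them first. If they induced the genes but left methylation unchanged, suspect class I HDAC, EZH2 or EED inhibition. That alone can clear tenfold in a truncated DNMT1 hypomorph, possibly because the remaining protein recruits repressors poorly.

Thaw the development lines, especially a UHRF1 hypomorph reporter if you have one, since it should respond to demethylators but much less to those inhibitors. Run the old hits through them and your screening line, with decitabine, 1 µM tazemetostat and 300 nM mocetinostat as controls. If one retains both keepers and rejects the failures, it makes a cheap filter, but don't require activity in parental cells, which may miss weak demethylators. Cherry-pick new hits from library stock for a four-point curve in the screening and filter lines, alongside a constitutive luciferase counterscreen to catch enzyme stabilisers and general activators.

Cluster survivors by scaffold and take the best two or three of each into qPCR straight from lysates, starting with your most informative gene. Replace cloning with barcoded bisulfite amplicons pooled in one sequencing run, or pyrosequencing if it's in house and samples are few. Buy powder and run ten-point curves only for the 20 to 30 that look best, including evidence of methylation loss.

If money is still short, test half-volume luciferase reagent in the pilot, since it's likely to be your biggest consumable cost.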